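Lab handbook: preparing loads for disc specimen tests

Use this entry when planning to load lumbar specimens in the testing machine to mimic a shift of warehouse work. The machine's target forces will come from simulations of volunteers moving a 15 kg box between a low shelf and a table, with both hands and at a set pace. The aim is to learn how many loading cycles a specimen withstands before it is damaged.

1. Record handle forces with six-axis load cells, together with markers and ground reactions. Forces inferred from box mass make table-height lumbar peaks roughly 20–25% too high and low-shelf placement about 10% too high, and the machine would repeat that excess every cycle. Low-shelf pickup can be accurate.
2. Convert the forces, moments and application points to laboratory coordinates, and apply them without the box's mass. Including both counts the load twice.
3. Find pickup and placement from box height, quarter each phase, and take early and late peaks separately, because their errors differ.
4. Check any existing mass-based simulation before reusing it, since results are not the same in every lab. Plot the vertical pelvis residual, the force added to balance the model, against time alongside L5/S1 force. If it passes 5% of peak net external force at a peak, compare that peak with instrumented trials.
5. Log the maximum residual as well as its root-mean-square value, which can conceal spikes.
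6. Do not scale old peaks down, because neither these percentages nor the residual provides a correction. Program the machine from the measured-force peaks.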